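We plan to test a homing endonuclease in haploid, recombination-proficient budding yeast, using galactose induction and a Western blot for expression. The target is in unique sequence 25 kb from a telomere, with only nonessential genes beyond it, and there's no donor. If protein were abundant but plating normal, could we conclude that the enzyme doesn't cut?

Failed expression is the usual worry, and your blot covers it.

But you would be judging one event by a later one, which misses cases where the two come apart. Fungal mutants that fuse normally can look fusion-defective in colony counts, probably because the fused cells don't grow.

Your later event is death. In fission yeast, a break near a dispensable end can heal in almost every cell, as degradation runs some 19 kb inward to a repeat that recombines to gain a new end. I can only suspect a comparable escape at your locus, but it could make you discard a working enzyme.

So normal plating wouldn't establish inactivity. Measure cutting during the first hours by Southern blot, alongside an inactive control. If cutting is efficient, stop using survival at this site. Move the target between essential genes, clear of flanking direct repeats, or score loss of a distal marker and confirm it by PCR.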